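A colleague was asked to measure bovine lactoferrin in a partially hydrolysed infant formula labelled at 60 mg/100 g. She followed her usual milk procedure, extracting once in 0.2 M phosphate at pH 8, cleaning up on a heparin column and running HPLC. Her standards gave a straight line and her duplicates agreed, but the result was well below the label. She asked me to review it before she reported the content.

The result needs a recovery check. Lactoferrin can cling to food components, and calcium hinders its capture on heparin. Neither external standards nor matching duplicates reveal these losses. Her buffer often works well, but laboratories disagree widely on partially hydrolysed formula, and the cause is untested.

She should spike the powder with 60 mg/100 g, extract spiked and unspiked portions twice in warm phosphate, and pool each portion's extracts. Percentage recovery is 100 × (spiked result − unspiked result) / amount added.

Below about 90%, she should switch to fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted last to pH 6.0. Heparin binding survives this much urea. All four belong in the buffer because they work best together, and keeping her old pH would reduce the benefit. As she expects less than 100 mg/100 g, two or three extractions may still be needed.

That recipe rests on one laboratory's evidence, so she should confirm that standards bind and repeat the spike before reporting.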